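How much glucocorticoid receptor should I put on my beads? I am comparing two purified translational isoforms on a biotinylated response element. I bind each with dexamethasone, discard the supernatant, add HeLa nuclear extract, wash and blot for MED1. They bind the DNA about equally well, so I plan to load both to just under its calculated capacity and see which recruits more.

**Best answer:** Find each isoform's input separately. Extra receptor can reduce coactivator recovery, even below DNA capacity and after unbound protein is discarded, so similar DNA binders can have optima several-fold apart.

Keeping everything else fixed, run each through the whole pulldown in twofold steps, say 0.06 to 4 µg, alongside receptor-free beads. Blot for an established shared coactivator, such as SRC-2. Take the lowest input giving near-maximal signal above background, then compare MED1 at those inputs, even if unequal. Evidence for the decline is limited, but your series will show whether it applies.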